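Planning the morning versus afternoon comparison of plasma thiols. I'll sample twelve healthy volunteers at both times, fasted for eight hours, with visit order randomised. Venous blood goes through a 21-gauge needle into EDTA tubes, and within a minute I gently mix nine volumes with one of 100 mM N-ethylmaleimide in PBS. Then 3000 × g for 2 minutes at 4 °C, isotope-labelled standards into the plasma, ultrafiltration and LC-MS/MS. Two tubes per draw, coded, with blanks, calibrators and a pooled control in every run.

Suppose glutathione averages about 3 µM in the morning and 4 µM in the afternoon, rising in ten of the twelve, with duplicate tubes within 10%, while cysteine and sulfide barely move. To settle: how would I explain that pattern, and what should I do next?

My first worry is red cells, which hold roughly 2 mM glutathione. Rupturing only about 0.06% of them would add 1 µM to plasma, hardly changing cysteine and possibly leaving no visible colour. Centrifugation could therefore inflate my absolute values. To explain the pattern, though, it would have to damage more cells in the afternoon in most volunteers. Both visits get the same brief spin, order is randomised, and duplicates agree to about 0.3–0.4 µM, so erratic spin damage fits poorly. Flat sulfide points the same way, although weakly, since it may be a less sensitive marker of lysis. Duplicates share a venepuncture and cannot exclude a traumatic draw, but I see little reason for those to cluster in the afternoon.

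Could thiols be lost differently before I trap them? Roughly 10 mM N-ethylmaleimide exceeds the thiols it needs to block and acts quickly. Oxidation or breakdown during the first minute should be modest and similar at both visits, and is unlikely to produce a consistent rise of a third.

I also need to remember that eight hours of fasting asleep differs from eight hours awake and active. That could change hepatic glutathione export or its clearance, so I could not credit the circadian clock specifically. Cysteine need not follow, because it has other sources and a larger pool.

I would read this as a probably real, modest afternoon rise in plasma reduced glutathione under these fasting conditions. Next I would measure free haemoglobin in retained plasma, before ultrafiltration, with a sensitive assay. Lysis would need an afternoon excess of roughly 0.15 g/L to explain the whole rise, which I don't expect. I would then sample across the day with meals, sleep and posture controlled, adding glutathione disulfide and total glutathione to distinguish a larger pool from a redox shift.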